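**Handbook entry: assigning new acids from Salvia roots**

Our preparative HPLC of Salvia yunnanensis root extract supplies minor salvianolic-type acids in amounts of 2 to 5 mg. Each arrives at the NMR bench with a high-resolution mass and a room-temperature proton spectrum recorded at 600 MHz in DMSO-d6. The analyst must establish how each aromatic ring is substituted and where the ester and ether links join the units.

1. Calculate missing H = formula H − observed C–H − exchangeable H, integrating against a sharp one-proton signal. Never assume the deficit is all OH, because individual aromatic and oxymethine peaks can broaden away in a clean spectrum.
2. Match every coupling, since an unmatched splitting implies an unseen proton. If the assignments satisfy the formula, skip to step 6. If proton and carbon counts are both about half those expected, consider symmetry.
3. **Add a few microlitres of D2O, reacquire and count any new peaks.** The first count is a lower bound, and trusting it makes rings look too substituted.
4. If gaps remain, acquire HSQC and HMBC near 328 K and take carbon shifts from the cross-peaks, because carbons can also be invisible at room temperature.
5. Try methanol-d4 or acetone-d6 for persistent broadening. The conditions above have limited support, so keep whatever gives the fullest spectrum.
6. Assign the rings and connect them by HMBC. Use NOESY where ether correlations fail, since recovered protons may locate the link. Confirm that every atom is accounted for.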